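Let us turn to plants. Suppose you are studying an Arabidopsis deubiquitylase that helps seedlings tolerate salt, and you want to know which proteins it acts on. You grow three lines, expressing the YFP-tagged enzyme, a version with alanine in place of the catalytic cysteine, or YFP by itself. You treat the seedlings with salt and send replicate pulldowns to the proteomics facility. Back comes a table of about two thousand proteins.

Each number in that table arises because a protein stayed on the beads through the washes. It reports binding, and binding is open to competition. You might expect the dead enzyme to collect substrates, since it cannot cut them loose. But cells contain plenty of free ubiquitin, and the alanine mutant can hang on to it. With that seat taken, a real substrate may come down only with the normal enzyme. Demand enrichment in the mutant, and you throw that substrate away.

So make two lists, wild type over YFP and mutant over YFP, each at twofold enrichment and a 5% false discovery rate. Keep everything on either list. Only then calculate log2(mutant/wild type), corrected for bait amount, and use it to describe your hits.

The evidence for this blocking is narrow and the mechanism is inferred, so check your own enzyme by blotting the pulldowns for ubiquitin. Do you see strong mono- or di-ubiquitin with the mutant alone? Then take the wild-type-only binders into your deubiquitylation assay first.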